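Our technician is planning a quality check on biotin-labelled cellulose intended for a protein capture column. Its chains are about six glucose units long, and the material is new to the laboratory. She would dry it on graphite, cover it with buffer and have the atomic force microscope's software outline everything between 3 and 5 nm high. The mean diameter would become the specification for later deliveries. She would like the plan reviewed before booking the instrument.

These outlines come from a tip following whatever sits on the support, so software can draw a boundary even where tracking is poor. With short p-nitrophenyl-labelled cellulose, dried and rehydrated, graphite gives poorly tracked round features and mica gives measurable sheets. Both are roughly 4 nm high and would pass her filter. The same has not been established for a biotin label, but if it holds, her specification would rest on unreliable diameters.

She should start with freshly cleaved mica and run one comparison, using the same batch on mica and graphite plus graphite treated with water alone. All three need identical processing, one probe and several fields. She should rescan, trying lower force first if outlines change.

Round features also seen on the blank must not count as cellulose. Those confined to loaded graphite show only that appearance depends on the support. If neither surface gives sheets, she should check the batch and deposition, while matching sheets allow either surface. If only mica gives stable sheets, she should specify mica-bound, dried and rehydrated dimensions and measure every delivery that way.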